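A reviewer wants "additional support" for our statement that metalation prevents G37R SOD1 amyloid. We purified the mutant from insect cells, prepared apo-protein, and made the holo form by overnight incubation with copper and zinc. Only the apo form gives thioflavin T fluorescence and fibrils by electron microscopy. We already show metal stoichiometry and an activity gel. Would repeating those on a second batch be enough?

A second batch could simply reproduce the same side reaction. During that overnight step, copper can oxidize free cysteines beyond repair and still yield fully loaded, active enzyme. Such material may never form fibrils under conditions where SOD1 carrying its cellular metals does. Send the reviewer two other things.

The first is a thiol gel of apo, holo and untreated insect-cell protein. Use 0.5 mg/ml protein and 3 mM fresh 5 kDa maleimide-PEG in 1% SDS at pH 7, for three hours at 37 °C. Every reactive cysteine moves the band up a step, and the untreated lane shows what to expect.

The second is an aggregation run comparing untreated, holo and re-stripped holo protein. Try shaking at 37 °C with a Teflon bead in 1 M guanidine at pH 3 for several days.

Your attribution stands if holo keeps its thiols and aggregates once re-stripped. Otherwise, rebuild the figure around untreated versus apo and give their measured metal contents. Some protection is probably real, and oxidation has only been correlated with the block, but "prevents" currently outruns your data.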